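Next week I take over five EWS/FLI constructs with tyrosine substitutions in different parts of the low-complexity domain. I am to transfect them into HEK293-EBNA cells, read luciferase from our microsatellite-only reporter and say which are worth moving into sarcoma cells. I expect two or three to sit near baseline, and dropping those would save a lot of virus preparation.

I cannot drop them on that reading. DAF, another tyrosine mutant, looks almost dead on the bare repeat, yet equals wild type on the native NR0B1 promoter and retains partial activity in sarcoma cells. Mine might too. I will run that promoter beside the repeat from the first plate, with wild type, empty vector and an EWS-domain deletion at comparable protein levels, keeping the scores apart. A full promoter signal will not prove full function, but any construct active on either reporter goes forward to the sarcoma cells.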